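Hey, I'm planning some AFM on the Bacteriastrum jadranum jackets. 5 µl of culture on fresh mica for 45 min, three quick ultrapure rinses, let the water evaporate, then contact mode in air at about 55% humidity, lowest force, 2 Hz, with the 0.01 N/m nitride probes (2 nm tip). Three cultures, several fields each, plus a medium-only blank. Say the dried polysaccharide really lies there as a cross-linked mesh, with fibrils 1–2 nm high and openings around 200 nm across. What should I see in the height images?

Let's picture the tip crossing one fibril. Our first worry is that contact mode could drag or tear it. With a 0.01 N/m lever, even 10 nm of deflection adds only 0.1 nN. At 55% humidity the water meniscus matters more, contributing roughly a couple of nanonewtons for a tip this sharp. To spoil the image, the resulting sideways force would have to peel fibrils off the surface or break their junctions. But these are dried strands lying flat on mica, held by many contacts along their length and tied into a network. That should normally withstand gentle scanning. We might compress them slightly or catch a loose end, but wholesale rearrangement is unlikely. It would show up as streaks along the scan direction or a changed pattern on rescanning.

Next, can we resolve the mesh? Mica is flat to a small fraction of a nanometre, so 1–2 nm gives us clear contrast. A 2 nm tip radius makes such fibrils look roughly 4–6 nm wide, perhaps 10 nm or more after wear. That is tiny beside a 200 nm opening. Sampling is about as important: a 2 µm field at 512 pixels gives around 4 nm per pixel, enough to trace the strands, while much larger fields may make them look broken.

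So we should see a connected web of thin, bright ridges, about 1–2 nm high or slightly lower, surrounding dark, flat openings close to 200 nm across. The fibrils will look wider than they really are, and some junctions or bundles will stand taller. The pattern should agree between trace and retrace, while the medium-only blank should show essentially bare mica with perhaps a few specks. Your plan should show the dried mesh faithfully, and a height scale of about 5 nm, in fields clear of the cells themselves, should display it well.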